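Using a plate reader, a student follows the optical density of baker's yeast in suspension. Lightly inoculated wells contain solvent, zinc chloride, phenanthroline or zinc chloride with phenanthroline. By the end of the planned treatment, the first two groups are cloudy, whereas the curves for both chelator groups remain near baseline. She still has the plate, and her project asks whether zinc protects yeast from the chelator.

Question 1. Do the flat curves rule out protection?

They do not. A small inoculum scatters little light whether it is dead or merely unable to divide. Zinc might maintain viability without restoring division, and she can expose that difference by removing the chelator and measuring again.

Question 2. How should she run the complete experiment?

She should prepare the four treatments in duplicate from at least three independent cultures, with metal present from the outset. Reasonable opening doses are 4, 20 and 100 µM phenanthroline and 100 µM ZnCl₂, with less zinc if it harms the yeast by itself. Parallel wells with 20 mM MgCl₂ or CaCl₂ probe specificity.

She reads the plate when exposure ends and carries on even if the curves are flat. The decisive step is to pellet every sample gently and resuspend it in an equal volume of medium without chelator or added metal. Chelator-only samples receive the very same handling. After checking that cells were retained, she follows them for about four days at unchanged settings. Yeast grows quickly, so frequent readings are needed to catch differences before cultures saturate. Microscopy should confirm that any cloudiness comes from budding cells and not precipitated salts.

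Question 3. How does she calculate and interpret the result?

At the end of exposure and during recovery, she calculates protection = OD(metal plus chelator) − OD(chelator alone), using blank-corrected values. She tests these contrasts in a mixed model containing metal, chelator, time and their interactions, with wells nested within cultures, and corrects for multiple comparisons. Optical density is not a proportion, so a linear model with checked residuals is more suitable than a beta model.

An early advantage indicates growth despite the chelator, while an exclusively late one indicates preserved capacity to recover. Equal regrowth suggests trying a stronger dose, and none suggests a weaker or shorter treatment. Delayed protection can be partial or absent depending on the species, so her replicates must establish it for yeast. Even clear rescue does not prove a zinc-specific target, as the metal may merely sequester phenanthroline.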